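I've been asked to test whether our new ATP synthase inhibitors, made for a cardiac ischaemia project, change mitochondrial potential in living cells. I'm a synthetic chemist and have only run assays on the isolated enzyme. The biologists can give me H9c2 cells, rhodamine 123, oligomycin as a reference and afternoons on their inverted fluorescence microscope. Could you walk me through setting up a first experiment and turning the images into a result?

Start by getting oligomycin to work, then compare your compounds with it. You'll also need FCCP, a protonophore that collapses the potential. Rhodamine 123 is a cation that accumulates in mitochondria and, at high loading, quenches itself. Whole cells therefore dim as potential rises and brighten as it falls, provided the mitochondria's own brightness stays constant. Blocking ATP synthase in respiring cells should raise the potential slightly, but oligomycin can also dim mitochondria with no change in potential. That may or may not happen in H9c2 or with your compounds, so measure over the nucleus, which tracks free dye in the cytosol.

For the first afternoon:

- Ask for about eight glass-bottomed dishes at 70% confluence and HEPES-buffered saline with glucose.
- Load 10 µg/mL dye for 15 minutes at 37°C, wash three times and rest for ten minutes.
- Keep the cells warm and image every 15 seconds, ideally at 60x oil to resolve mitochondria, with fluorescein filters, dim light and fixed exposure.
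- Record five minutes of baseline, ten with 2 µM oligomycin or matched DMSO (0.1%), then five with 2 µM FCCP. Predilute additions in warm buffer and pipette gently.
- Once that works, try your compounds at 1 and 10 µM, using a fresh dish each time. Check them on unstained cells for fluorescence.

FCCP should cause obvious brightening. If cells only dim, load more dye. If the baseline climbs, reduce the light.

In the free program Fiji, use a maximum projection over time to find nuclear areas that mitochondria never enter. Outline about 20 across several fields, plus the whole cells and an empty area, then use Multi Measure on the original images. Subtract background, divide each trace by its baseline, and average the last two minutes before FCCP. Report the nuclear percentage change against DMSO over three independent days, treating days as your replicates. Nuclear dimming fits synthase inhibition, while brightening suggests uncoupling or respiratory inhibition. Also measure the mitochondria in a copy high-pass filtered to remove diffuse glow. If they and the whole cell dim while the nucleus stays flat, don't count it as a rise in potential, however reproducible.

If your compounds are meant to block only ATP hydrolysis, as many for ischaemia are, no change here is the desired result. To test that activity, first block respiration with 1 µM antimycin A, keeping glucose present, so the enzyme runs backwards to sustain the potential. Oligomycin or an active compound should then cause further brightening. This is also a good fallback if oligomycin's effect in healthy cells is too small.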